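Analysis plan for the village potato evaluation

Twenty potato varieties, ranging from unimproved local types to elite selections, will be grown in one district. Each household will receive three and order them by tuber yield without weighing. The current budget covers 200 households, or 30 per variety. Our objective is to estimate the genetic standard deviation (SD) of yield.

Recruitment should expand, possibly beyond 100 households per variety, if genetic SD could plausibly reach twice residual SD. The budgeted 30 generally suffice only below that ratio. With wider spread, the highest and lowest yielders rarely change places with other entries. Their estimates then carry huge variances and negligible weight, biasing genetic SD downward.

Because these thresholds derive from a narrow set of simulations, we will simulate our allocation at ratios of one to four before recruiting. We will rank the simulated yields, apply the full analysis and tabulate bias and fitting failures.

Stage one will estimate variety means with a Thurstonian model, using normal errors of unit variance and a zero reference mean. Their covariances will be converted to quasi-variances q. Stage two will estimate genetic variance by REML, treating variety as random and weighting each mean by 1/q.

No variety will be excluded for being extreme. If any always finishes first or last, or q rises explosively at either end, we will add households or restrict our conclusions to variety order.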